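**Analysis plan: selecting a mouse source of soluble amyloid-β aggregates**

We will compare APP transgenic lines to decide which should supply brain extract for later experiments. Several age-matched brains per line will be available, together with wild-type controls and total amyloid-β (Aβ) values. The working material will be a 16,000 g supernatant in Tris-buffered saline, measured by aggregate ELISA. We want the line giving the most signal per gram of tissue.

**Primary outcome.** Lines will be ranked by aggregate signal in the 16,000 g supernatant, using the antibody pair intended for later work. Neither total Aβ nor rankings from other spins will determine selection. At 18 months, tg-UppSwe has much less total Aβ than tg-ArcSwe or tg-Swe, yet its 3D6-3D6 signal is highest after 16,000 g and lowest after 100,000 g. This is not established for other lines, ages or assays, so we will compare our candidates directly.

**Measurement.** Cerebrum will be bead-homogenised at 1:5 and spun for one hour at 4 °C. Each supernatant will be mixed and split. Half will be respun at 100,000 g and half held cold in a matching tube. Both will be assayed in dilution series with wild-type blanks.

**Secondary outcome.** Using blank-corrected, dilution-adjusted values, the sedimenting share equals 1 − (respun ÷ held). It does not identify the material's origin. If it is large, we will not describe the signal as small oligomers.

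**Decision.** Differences within animal-to-animal scatter will be ties, settled by availability. Otherwise, we will adopt the line yielding most at 16,000 g.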